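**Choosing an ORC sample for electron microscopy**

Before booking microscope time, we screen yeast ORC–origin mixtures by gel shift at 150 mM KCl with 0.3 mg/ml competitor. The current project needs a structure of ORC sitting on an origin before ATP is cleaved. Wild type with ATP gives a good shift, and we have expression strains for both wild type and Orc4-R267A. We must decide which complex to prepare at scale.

1. Choose wild-type ORC and assemble it with ATPγS, because this slows hydrolysis while preserving origin binding.
2. Confirm occupancy beside ATP and nucleotide-free reactions, using shifted/(shifted + free). The two nucleotides should give similar values, roughly seven times the baseline when below saturation.
3. Freeze grids promptly, because ATPγS is still hydrolysed slowly.
4. Do not substitute R267A on the strength of its normal footprint in mild buffer. ATP fails to stimulate its binding under our screening conditions, so it may yield few bound particles, and those may misrepresent the intended state.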